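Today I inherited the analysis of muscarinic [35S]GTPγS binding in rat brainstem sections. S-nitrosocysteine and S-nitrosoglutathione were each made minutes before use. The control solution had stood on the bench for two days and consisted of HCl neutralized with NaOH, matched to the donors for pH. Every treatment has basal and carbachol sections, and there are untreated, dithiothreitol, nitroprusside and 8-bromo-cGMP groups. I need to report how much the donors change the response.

These numbers arise when activated receptors prompt G proteins to exchange GDP for labeled nucleotide, so agonist minus basal binding measures the receptor's contribution. A control is useful as long as it leaves that process alone.

Two days on the bench would matter if the bottle had started as S-nitrosocysteine. Such stock can nearly abolish stimulated binding, probably through breakdown products, and must be tested before anyone calls it inert. This bottle, however, holds neutralized acid, which is just salt water. It never contained a donor that could decompose, and both real donors were fresh. I can use it as an ordinary vehicle control without any extra aging experiments.

I will calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal) for each group, including vehicle. Using each group's own basal matters because fresh donors can raise it. Then I will read the remaining groups as usual. If both donors act, dithiothreitol reverses them, and the other two compounds do nothing, I will report support for S-nitrosylation, with S-thiolation not excluded.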